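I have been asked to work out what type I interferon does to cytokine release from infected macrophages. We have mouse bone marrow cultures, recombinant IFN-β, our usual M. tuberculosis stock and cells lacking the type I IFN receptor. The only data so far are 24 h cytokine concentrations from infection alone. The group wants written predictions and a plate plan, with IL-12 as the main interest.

I should make three separate predictions, covering IFN-β given at infection, IFN-β given well beforehand, and receptor deletion. It is tempting to say that interferon raises IL-10 and therefore always lowers IL-12, but IL-10 also rises under schedules that increase IL-12p40.

At 2 ng/ml, I expect leads of 0–2 h to lower p40, by around two thirds for simultaneous addition, with TNF-α falling too. With leads of 8–12 h, I expect more p40 than infection alone gives and a smaller rise in TNF-α. Early exposure might prime the cells, although that mechanism is unproven.

My plate therefore has to be organized by lead time.

1. I will add IFN-β at 12, 8, 4, 2 and 0 h beforehand, infect everything together and harvest at 24 h. Washing must be uniform, or I will confuse early exposure with continued exposure.
2. I will divide each treated concentration by its matched, untreated infected control. Independent experiments will tell me how large the effect is and where the ratio crosses one.
3. I will assay IL-10, TNF-α and IL-1β as well. IL-1β suppression should merely fade with a long lead. I can claim a p40 reversal only if simultaneous addition suppresses it in that same experiment.
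4. I will repeat each schedule without IL-10 signaling and compare proportional changes, because removing IL-10 lifts the baseline.
5. I will give the receptor knockouts their own comparison with wild type. Without added IFN-γ, they should make less p40, TNF-α and IL-10 but more IL-1β, which I could not get by inverting the response to simultaneous addition.

My report must say p40, since robust p70 production here needs IFN-γ plus loss of type I IFN or IL-10 signaling. Support for the reversal is narrow, so another dose or strain means another timing series. None of this will show whether pretreatment protects a mouse.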